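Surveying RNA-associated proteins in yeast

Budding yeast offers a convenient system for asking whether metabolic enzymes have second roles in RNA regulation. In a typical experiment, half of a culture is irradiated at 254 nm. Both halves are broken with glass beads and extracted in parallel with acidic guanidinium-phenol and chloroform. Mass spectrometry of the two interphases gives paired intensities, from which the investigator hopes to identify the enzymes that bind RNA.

These intensities identify only UV-enriched candidates. Crosslinked material increases the recovery of uncrosslinked protein, so the parallel control sets the background too low, however reproducible the result.

The essential remedy is to combine the cells before lysis. Label a suitable auxotrophic strain with heavy or light lysine, irradiate one population, and extract an equal mixture. Free protein from both populations now travels together. For irradiated intensity CL and control intensity nCL, the bound share of recovered protein is (CL − nCL)/(CL + nCL). Threefold enrichment thus means that only half is bound. This figure does not describe occupancy in the cell.

A binding claim also requires a gel shift. Before adding protease, divide the purified complexes equally, digest one portion with RNase, and immunoblot both after SDS-PAGE. Attached RNA slows migration, so digestion should intensify the band at the enzyme's usual mass. An unchanged band is inconclusive and calls for an independent in-cell assay.

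Evidence for this procedure comes mainly from human cells. Check it in yeast using an established binder, a nonbinder and unirradiated material.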